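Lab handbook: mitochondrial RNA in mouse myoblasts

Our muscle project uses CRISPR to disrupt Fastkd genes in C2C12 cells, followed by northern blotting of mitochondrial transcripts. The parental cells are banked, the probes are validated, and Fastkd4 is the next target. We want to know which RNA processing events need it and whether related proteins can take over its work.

Measure the target and every paralog in our parental stock before ordering guides, and again in the edited clones. A cultured line need not express the whole family. Wild-type human HAP1 cells can lack FASTKD2, although results differ between laboratories. Only a direct check will tell you whether our myoblasts have a similar gap.

1. Run RT-PCR and immunoblots for all six members beside mouse cells known to express them. The positive control distinguishes absence from assay failure. Blot both whole-cell lysate and enriched mitochondria, with a mitochondrial loading control, because scarce proteins are easily missed in lysate.

2. If the target is absent, change to an expressing line, or introduce the gene and compare with empty vector. Deleting a silent gene removes nothing and makes it look dispensable.

3. If a paralog is absent, report this and limit claims about compensation to the expressed members. Your knockout will lack two proteins. Independent clones and target rescue cannot reveal that, because they share the same background.

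4. To isolate the target's role in that case, restore the paralog in both parental and knockout cells, or repeat the edit in a line expressing both. A smaller knockout effect after restoration supports compensation.

5. After editing, blot the family again, along with processing factors such as MRPP1 and ELAC2. Losing one member can lower or raise other proteins, making part of the phenotype indirect. Confirm that rescue returns them to parental levels.

6. Compare single and double knockouts for each transcript, scoring precursor and mature RNA. Relatives may cooperate on one RNA and oppose each other on another.

7. Measure mitochondrial translation before claiming functional loss, because a scarce mRNA can still support normal synthesis.

If all members are expressed and the others stay level after editing, interpret the clones as ordinary single knockouts.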